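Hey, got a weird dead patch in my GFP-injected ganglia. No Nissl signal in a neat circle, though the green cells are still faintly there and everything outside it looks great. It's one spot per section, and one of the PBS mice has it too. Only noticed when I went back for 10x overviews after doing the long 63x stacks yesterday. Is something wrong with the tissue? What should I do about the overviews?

That sounds like photobleaching from yesterday's 63x stacks, and the tissue is very likely fine. The objective illuminates a small, often circular area, and fluorescent Nissl stains can bleach much faster than GFP, leaving faint green cells in a blank patch. One spot per section fits one stack per section, and the PBS mouse argues against the virus being responsible.

To confirm, match the patches to your stack positions, or look at a section from the same slide that you never imaged at 63x. It should have no hole. The circle may be wider than the saved image, because the illuminated area can exceed the camera's view. In phase or DIC, the neurons inside should look normal. If unimaged sections have circles too, look for bubbles in the mountant, or suspect one trapped during staining, and remount or restain.

For the overviews, the easiest fix is to use neighboring stained sections that haven't had high-power imaging. If you need these exact sections, soak off the coverslips in PBS, repeat the Nissl stain at your usual dilution and remount. Try one slide first, especially with hard-setting mountant. That should restore the Nissl, but not the GFP, although an anti-GFP antibody can usually still detect the bleached protein. You can also use the current overviews as maps, with the patch labeled as bleached by prior imaging. Just don't measure intensity or count positive cells in those areas, or brighten them selectively.

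The stacks themselves are probably usable, but check for fading from first slice to last before measuring intensities. Next time, take the 10x overviews first, use an antifade mountant, turn down the excitation and close the shutter whenever you aren't looking.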